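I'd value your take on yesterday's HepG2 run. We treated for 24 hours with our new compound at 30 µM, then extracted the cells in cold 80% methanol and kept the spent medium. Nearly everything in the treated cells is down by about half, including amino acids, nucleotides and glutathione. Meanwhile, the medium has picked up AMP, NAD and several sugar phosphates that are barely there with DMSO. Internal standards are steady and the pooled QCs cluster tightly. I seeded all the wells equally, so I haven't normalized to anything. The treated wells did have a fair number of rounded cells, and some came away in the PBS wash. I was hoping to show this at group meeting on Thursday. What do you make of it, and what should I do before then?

This looks like cytotoxicity, with cell loss and leaky membranes. Fewer cells would explain the across-the-board halving, while AMP, NAD and sugar phosphates normally stay inside intact cells. The rounding and detachment agree. Your standards and QCs show that the measurement was sound, but equal seeding doesn't guarantee equal cells at harvest.

Before Thursday, run an LDH assay on the spent medium, provided it hasn't been mixed with solvent. Freezing can reduce LDH activity, so compare identically stored samples. If you kept the extraction pellets, dissolve them in dilute NaOH, measure protein by BCA and normalize. If the decrease largely disappears, cell loss explains most of it, although normalization can't correct for leakage.

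If time allows, treat a plate with 0.3, 1, 3, 10 and 30 µM, and read LDH and cell counts at 6 and 24 hours, with DMSO and full-lysis controls. Take photographs, and don't rely on ATP or MTT alone, since both depend on metabolism.

Then repeat the metabolomics at a dose that keeps viability above about 90%, including an early harvest at 2 to 6 hours and parallel wells for counting.

I'd still present it, as evidence that 30 µM for 24 hours appears toxic to HepG2. Show the cell and medium results side by side with your repeat plan, and hold off on pathway claims, including glutathione depletion.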